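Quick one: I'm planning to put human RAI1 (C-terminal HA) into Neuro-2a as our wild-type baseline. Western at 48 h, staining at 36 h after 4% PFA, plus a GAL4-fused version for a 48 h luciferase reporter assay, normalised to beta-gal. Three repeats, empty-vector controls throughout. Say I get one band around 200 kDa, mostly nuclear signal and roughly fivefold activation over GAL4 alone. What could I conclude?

Let's start with what each signal sees. The Western and staining detect HA, and empty-vector cells show us what the antibody gives without our protein. RAI1 is about 1,900 residues, so a single band around 200 kDa, absent from that control, fits full-length protein. A C-terminal tag would miss fragments lacking that end, but the large band and nuclear staining together make a coherent picture.

Could HA itself change folding, stability or interactions? It adds only nine residues to a very large protein, and it is neither a recognised nuclear localisation signal nor an activation domain. To mislead us, it would have to create nuclear targeting or substantial activation, which is unlikely, especially when both are expected of RAI1. A subtle effect on activity or half-life is possible, but would not undermine a baseline for variants carrying the same tag.

Luciferase reports transcription from the GAL4-responsive promoter. If RAI1 had no activating ability, we would expect roughly the GAL4-alone value. Could the normalisation manufacture fivefold activation? Beta-gal would have to fall by about 80% with luciferase unchanged. That is unlikely with matched transfections and would be obvious in the raw readings.

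We can therefore conclude that tagged human RAI1 is expressed at about its expected size in Neuro-2a, is predominantly nuclear, and activates transcription roughly fivefold when tethered to a promoter through GAL4. That is a sound wild-type baseline for variants tested alongside it in the same constructs. Because GAL4 supplies the DNA binding, the result demonstrates transactivation capacity, without establishing that RAI1 binds DNA directly or which native genes it regulates.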